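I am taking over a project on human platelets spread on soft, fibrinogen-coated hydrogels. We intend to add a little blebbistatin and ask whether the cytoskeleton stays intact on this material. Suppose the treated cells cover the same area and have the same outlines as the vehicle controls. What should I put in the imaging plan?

I should measure packing by super-resolution before saying "intact". On glass, mildly inhibited human platelets look normal despite looser actin bundles, sparser vinculin clusters and dimmer myosin. On soft gels that question remains open, and outlines won't answer it.

I'll co-stain all conditions, then compare cross-bundle actin intensity divided by width and median myosin cluster intensity by τSTED, plus vinculin cluster area and density by STORM. On our gels, 3 μM blebbistatin needs to lower actin per width against same-donor vehicle. If it does, I'll judge our dose by these readouts; otherwise I'll withhold the claim.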